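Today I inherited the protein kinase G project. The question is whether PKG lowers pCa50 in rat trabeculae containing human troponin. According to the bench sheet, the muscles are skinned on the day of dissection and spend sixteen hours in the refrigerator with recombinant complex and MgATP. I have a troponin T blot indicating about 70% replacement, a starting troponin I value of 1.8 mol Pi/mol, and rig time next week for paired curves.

The phosphate present at my first curve will come from whatever native troponin I remains, plus anything added overnight. The remainder accounts for (1 − 0.7) × 1.8 = 0.54 mol Pi/mol. Yet I should be prepared for nearly 1, because freshly skinned muscle probably keeps kinases that use ATP on the incoming complex. Refrigeration and omitting cAMP are no guarantee against that. PKG could then look weak simply because calcium sensitivity has already fallen.

Would an inhibitor do? It would leave the native phosphate in place. Could I strip the muscles first? They would have sixteen hours to regain it. So I will use lambda phosphatase after exchange, on the rig.

I will rinse three times in rigor buffer to clear ATP, then three times in its EGTA-free version with 1 mM MnCl₂. Each muscle gets 3,000 units/mL for one room-temperature hour, three ten-minute relaxing washes and an immediate baseline, followed by PKG.

The overnight kinase is unidentified and its action only inferred, so I want my own Phos-tag blots. Exceeding 0.54 after exchange would support the idea, and below 0.1 after treatment is my target.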